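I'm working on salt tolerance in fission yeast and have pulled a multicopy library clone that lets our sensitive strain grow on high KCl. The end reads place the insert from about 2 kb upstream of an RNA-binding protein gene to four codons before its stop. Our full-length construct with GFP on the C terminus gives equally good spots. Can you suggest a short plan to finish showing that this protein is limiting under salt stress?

Your insert ends four codons early, so it has no native stop and translation must carry on into the plasmid. The GFP fusion doesn't end normally either. You therefore have two proteins with modified C termini and no test yet of the natural one. GFP could simply be mimicking whatever the junction did.

Use your end reads to confirm both boundaries, then translate through the downstream one until you reach a stop. That defines the allele you actually isolated.

Now make the key plasmid, which carries the entire wild-type gene, its promoter, and its 3′ UTR in the same backbone, with nothing fused. Put serial dilutions on one KCl plate with the library clone, GFP fusion, and vector alone.

Equivalent growth would support suppression by extra normal protein. That is quite possible, since small truncations can be harmless and nobody can give you good odds. If growth is absent, remake the junction allele and compare it with the GFP fusion under identical regulatory sequences. Rescue by both would mean that you should credit the changed terminus and drop the word "limiting."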